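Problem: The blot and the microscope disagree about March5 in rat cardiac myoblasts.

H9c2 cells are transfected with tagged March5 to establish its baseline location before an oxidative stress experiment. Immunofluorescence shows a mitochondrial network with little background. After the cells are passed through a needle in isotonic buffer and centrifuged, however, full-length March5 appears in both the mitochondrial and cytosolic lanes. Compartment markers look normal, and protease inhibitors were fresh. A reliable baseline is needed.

Likely cause: March5 may have left the membrane after the cells were broken. Four transmembrane segments do not guarantee retention, and the loss can be substantial, with no fixed ratio to correct for. One explanation is ongoing extraction by the ATPase p97/VCP, which is unaffected by protease inhibitors. Normal markers offer no reassurance, because TOM20 can remain where March5 is lost.

Remedy: Inhibit p97 from the moment of lysis and separate the organelles in stages.

1. Make two ice-cold batches of lysis buffer, one with NMS-873 at a trial concentration of 10 µM and one with solvent only. Do not dose the cultures, as this prevents genuine relocation.
2. Disrupt matched cell samples in the two buffers and proceed without delay.
3. Discard the nuclei. Sediment mitochondria-rich material at 3,000 × g, then peroxisome-rich material at 100,000 × g, and retain the last supernatant.
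4. Load the same number of cell equivalents for the input and each fraction. Probe for March5, TOM20 (mitochondria), PMP70 (peroxisomes) and LDH (cytosol). Peroxisomes occur in both pellets, but the second should contain almost no mitochondria.
5. Total the March5 in the three fractions and confirm that it accounts for the input. Divide the supernatant signal by this total to obtain the released share.
6. Report the peroxisome-rich share on its own, dividing the second pellet by the two pellets combined.

Interpretation: Less release with NMS-873 suggests that the protein detached in the tube. If the buffers perform alike, vary the dose and spin aliquots after increasing delays to look for continuing loss. Soluble signal can also be real, as when the import receptor TOM70 is depleted, but images should then show dispersed protein too. Imaging an endogenous tag is the best confirmation.

Limits: Detachment is known for overexpressed, tagged protein in human cells and needs checking in rat cells. The role of p97, and what the inhibitor adds beyond staged centrifugation, remain unconfirmed.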